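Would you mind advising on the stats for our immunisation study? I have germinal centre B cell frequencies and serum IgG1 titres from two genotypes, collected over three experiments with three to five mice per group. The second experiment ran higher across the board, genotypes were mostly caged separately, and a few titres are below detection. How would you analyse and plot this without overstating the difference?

I'd fit genotype and experiment as fixed effects, with cage as a random effect. This absorbs the higher second experiment and recognises that cagemates aren't independent.

- Logit-transform germinal centre frequencies. If the model won't fit, analyse cage means, still adjusting for experiment.
- Log-transform titres and treat undetectable values as left-censored (brms handles this with cage effects). More simply, substitute half the limit and check that using the limit itself gives the same conclusion.
- Plot every mouse, with experiments side by side, titres on a log axis and the detection limit marked.

Report effect sizes with 95% intervals, mouse and cage numbers, and whether all three experiments agree in direction. With few cages, expect wide intervals and acknowledge that housing could contribute. Co-house genotypes next time if possible.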